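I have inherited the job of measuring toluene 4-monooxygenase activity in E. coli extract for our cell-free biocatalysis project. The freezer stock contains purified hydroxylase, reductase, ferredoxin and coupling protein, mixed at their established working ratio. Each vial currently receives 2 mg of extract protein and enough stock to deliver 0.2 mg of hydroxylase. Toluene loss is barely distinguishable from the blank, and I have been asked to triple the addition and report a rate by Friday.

Is there any reason more enzyme would fail to help? There would be if I were adding hydroxylase alone and relying on the extract for its partners. Surplus hydroxylase can then lower the total rate, probably by spreading scarce partners across too many molecules to form working complexes. In that arrangement I would start near 0.1 mg per mg of extract protein and be wary of jumping to 0.3.

My stock, however, carries all four components. Tripling it triples every partner along with the hydroxylase, so the supply per hydroxylase stays the same. I can go ahead as requested.

I will add enough stock for 0.6 mg of hydroxylase, keeping the extract at 2 mg and the final volume unchanged. I will provide ample NADH and oxygen, and run extract with storage buffer to account for leaks and background toluene loss. Then I will fit the early, linear part of each time course, subtract the background rate and divide by 0.6 mg. My report will give that specific activity together with the component concentrations.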